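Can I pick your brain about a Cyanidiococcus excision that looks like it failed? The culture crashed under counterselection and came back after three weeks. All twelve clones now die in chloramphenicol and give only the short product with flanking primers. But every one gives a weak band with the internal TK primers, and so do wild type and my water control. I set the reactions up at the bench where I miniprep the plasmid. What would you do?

Your excision almost certainly worked. Chloramphenicol sensitivity and only the short flanking product are what you want, and a crash followed by regrowth is normal. A TK band in water and wild type means contamination, most likely plasmid from that bench.

- Repeat the PCR on two or three clones with fresh water, mix and primer dilutions, using filter tips and different pipettes away from the miniprep area.
- Run 25 to 30 cycles, including water, wild type and the cassette-bearing parent, added last.
- If water stays positive, replace the primer stocks. If only the DNA samples do, wild type included, re-extract them.

Meanwhile, sequence the short product, freeze those clones and carry on. Only a TK band that persists in a clone with clean controls would justify dropping it.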